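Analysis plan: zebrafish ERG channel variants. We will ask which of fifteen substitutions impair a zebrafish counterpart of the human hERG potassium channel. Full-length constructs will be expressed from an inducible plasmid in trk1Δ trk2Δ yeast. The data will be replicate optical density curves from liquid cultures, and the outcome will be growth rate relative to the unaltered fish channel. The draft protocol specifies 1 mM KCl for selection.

The selection concentration will be fixed by a calibration before any substitution is analysed. Human hERG rescues this yeast at 5 and 10 mM KCl but not below 2 mM, so a functional channel can appear inactive at 1 mM. That finding rests on one strain, differs between laboratories, and is not established for the fish channel. We will therefore determine the range with our own construct, strain and medium.

Cells carrying the unaltered channel or empty vector will be pregrown with 100 mM KCl and washed thoroughly in pure water to limit carry-over. Parallel replicates will begin at OD450 0.05 in inducing medium buffered to pH 6.0. We will test 0, 0.1, 1, 2, 5, 10, 15, 20, 25, 30, 35 and 100 mM KCl at room temperature for four to five days.

Approximately equal rates at 100 mM will be required as evidence of general health, and will not count as rescue. At each remaining concentration we will subtract the vector's growth rate from the channel's. We will select the largest reproducible difference at which the vector curve remains flat, looking higher if neither grows and lower if both do. Yeast with intact transporters will play no part in this choice, because contaminating potassium is enough to sustain it.

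A nonconducting version of the fish channel must then fail to rescue at the selected concentration. We will verify that its expression and surface abundance are close to those of the unaltered channel. This addresses the possibility that an overexpressed membrane protein increases uptake by another route. Any change of vector, temperature or culture format will trigger a new calibration.

If the unaltered channel separates reproducibly from both negative controls, the fifteen substitutions will be scored against all three at that concentration. If it does not, we will assign no loss-of-function calls from growth, check expression, and move to another functional assay.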